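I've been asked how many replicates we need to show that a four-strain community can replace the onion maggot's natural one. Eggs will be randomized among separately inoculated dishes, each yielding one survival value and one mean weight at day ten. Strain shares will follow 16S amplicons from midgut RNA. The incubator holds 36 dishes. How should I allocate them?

Pseudoreplication would be most people's first concern, but taking one value per dish for each outcome deals with it. What bothers me is upstream, where a share of molecules becomes a share of organisms. If organisms hold unequal amounts, that step introduces a bias, and every replicate inherits it.

Our molecule is rRNA, whose level depends on taxon and growth. It may overstate the commonest genus or put the wrong one first. I could spend 36 dishes showing very precisely that four perfectly good strains fail.

So the recipe should default to DNA. With identical membership, a DNA-based mixture can sustain these larvae while an RNA-based one leaves fewer alive than no inoculum does. The evidence on recipes is thin, and labs differ on how RNA and DNA surveys compare, which makes it worth some incubator space to check.

I'll have DNA and RNA sequenced from the same gut pools and compare the leading taxa at equal read depth. For each recipe, I'll normalize the four abundances to their sum and mix stocks of matched viable density. Then I'll assign nine dishes each to the DNA recipe, the RNA recipe, the natural community and no bacteria. The scatter in survival and weight will tell me how many dishes a final equivalence test needs.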